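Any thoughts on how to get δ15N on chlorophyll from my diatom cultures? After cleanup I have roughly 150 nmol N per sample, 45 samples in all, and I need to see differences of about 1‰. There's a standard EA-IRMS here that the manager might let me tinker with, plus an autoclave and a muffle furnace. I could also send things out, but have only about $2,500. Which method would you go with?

I'd oxidize the chlorophyll to nitrate with persulfate yourself and send the digests to a denitrifier lab. Your 150 nmol is only about 2 µg N, far below what a standard EA needs, but the denitrifier takes just 10 to 20 nmol. Overall precision of 0.3 to 0.5‰ is realistic, enough for 1‰ differences with replicate cultures.

1. Get a quote first. With blanks and standards you'll have about 60 analyses, so you can spend roughly $40 each. Confirm that the lab accepts persulfate digests, and ask what volume and concentration they need.

2. Muffle the glassware at 450 °C for four hours, and use low-nitrogen or recrystallized persulfate and minimal solvent, since either can dominate the blank.

3. Dry each sample as a thin film, removing all solvent. Any acetonitrile or ammonium buffer from cleanup must be gone. As a precaution, bleach for six hours under a germicidal UV lamp, in a little dichloromethane in capped quartz, then dry again.

4. Start with 1 mL of fresh 0.05 M potassium persulfate in 0.5 M NaOH, seal with PTFE-lined caps, and autoclave for an hour at 121 °C. Keep the base that strong, since persulfate consumes hydroxide and too little probably leaves pigment incompletely oxidized.

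Before committing samples, run a few hundred micrograms or more of purchased chlorophyll on your EA, enough for its normal nitrogen range, then digest 150 nmol N portions of the same material. Look for at least 90% yield, agreement within about 0.5‰, and a full procedural blank below 5% of sample nitrogen. If yields are low, check the reagent's alkalinity before increasing the UV exposure or oxidant. This reagent may make UV unnecessary, but that's uncertain for culture extracts at your load, so skip it only if splits of spare extract give the same yield and δ15N with and without it.

The alternative is converting the EA to a nano-EA, with narrower reactors or cryogenic trapping. That can handle your sample size, but may take months of plumbing and blank reduction, so it only pays if this becomes routine. If digestion fails, ask an established nano-EA lab about running your most important samples.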